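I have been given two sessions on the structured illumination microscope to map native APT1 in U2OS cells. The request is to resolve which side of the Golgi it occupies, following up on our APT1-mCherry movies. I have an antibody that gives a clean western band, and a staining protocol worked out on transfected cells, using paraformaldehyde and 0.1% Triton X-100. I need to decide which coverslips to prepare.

Both the Golgi expectation and the protocol come from transfected cells. A fluorescent protein tag appears to drive APT1's Golgi and plasma membrane pattern, whereas the native protein is mainly mitochondrial. Triton staining can also detect overexpressed APT1 yet miss endogenous levels, probably because the epitope is masked. Better resolution cannot recover an antibody that never bound.

After fixing and quenching, I will replace Triton with denaturing antigen retrieval: 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, followed by 5 minutes submerged at 95°C. Then I will cool the coverslips, wash three times in PBS, block overnight in 0.5% BSA and stain, including TOM20 for mitochondria and GM130 for Golgi.

Other labs have had mixed results, so session one will compare retrieval with Triton, each on control and knockdown cells. I will keep whichever gives signal that depletion removes. At this resolution, I must also check carefully that both markers and the organelle shapes survive heating.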